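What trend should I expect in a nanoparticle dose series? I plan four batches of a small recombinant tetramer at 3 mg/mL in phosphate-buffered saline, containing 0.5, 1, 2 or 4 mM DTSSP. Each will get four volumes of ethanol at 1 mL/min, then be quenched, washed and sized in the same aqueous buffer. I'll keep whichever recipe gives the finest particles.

Best answer: The thing you are varying is a glue, and it is there while the pieces are gathering. It is natural to imagine it freezing them early. However, anything that stops an encounter from reversing can also let clusters keep partners that they would otherwise have shed.

Here ethanol does the gathering, and DTSSP probably bridges the crowded molecules and clusters. Expect diameter to climb from 0.5 to 4 mM. That direction is known from experience with a small tetramer, and there is no general figure for the slope. Your lowest dose will likely win, but the series omits the condition that should beat it.

The smallest particles come from desolvation with no DTSSP present, so add a fifth batch made that way. Collect it at 15,000 × g for 15 minutes and sonicate it into 1 mL of amine-free buffer per millilitre of starting solution. Fix it there with 5 mM DTSSP for an hour at 4 °C, quench with 30 mM Tris, and wash and size it like the others. Look for a diameter in the region of 180 nm.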